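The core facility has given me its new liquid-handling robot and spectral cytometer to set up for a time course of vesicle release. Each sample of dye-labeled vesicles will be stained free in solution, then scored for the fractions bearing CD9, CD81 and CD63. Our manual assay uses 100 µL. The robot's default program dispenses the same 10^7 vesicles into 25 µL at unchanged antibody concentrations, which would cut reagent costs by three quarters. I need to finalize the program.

Keep CD63 at 100 µL until a smaller reaction proves equivalent. The default could cost me roughly 75% of its positive events while CD9 and CD81 look perfect, and programming double antibody might not fix it. I'll have the robot test each marker at both volumes, over 2.5–20 µg/mL and 2.5–10 million vesicles, including dose-matched isotypes. A setting passes when its positive percentage gains nothing from greater volume, higher dose or lower input. Scaling vesicles down with volume might preserve the savings, but the supporting evidence is limited, so I'll verify that against the manual assay.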